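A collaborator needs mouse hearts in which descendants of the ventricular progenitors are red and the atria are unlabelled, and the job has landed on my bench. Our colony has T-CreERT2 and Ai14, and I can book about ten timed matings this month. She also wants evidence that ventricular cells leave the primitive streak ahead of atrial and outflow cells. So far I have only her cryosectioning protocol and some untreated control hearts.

The natural first try is to gavage early and let the drug clear before atrial progenitors leave. But at 0.08 mg/g, activity lasts at least 24 hours, and the cohorts are only hours apart. T is weaker when ventricular cells leave, so I'd expect about a third of the ventricle labelled and most of the atria. Dosing a day before T onset would give sparse label with no assurance of sparing atria. Lower doses aren't proven selective either.

Her ordering evidence must therefore come from which chamber loses label first as I delay dosing. Her red ventricles need another driver.

First I'll stain mid-to-late streak and no-bud to early-bud embryos together for the oestrogen receptor domain, image them identically and measure nuclear intensity. A rise predicts bias towards later cells, although that link is only correlative.

Next I'll establish onset, expected within about two hours, using nuclear Cre and PCR for the recombined allele. Dosing before T appears will give me a lower bound on persistence.

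I'll mate for two hours, call that E0, and stage parallel litters by morphology, since embryos of equal age can span early to late streak.

Then comes the decisive series, with doses at E6 plus 8 hours, E7 plus 7 hours and E7 plus 11 hours. I'll divide labelled by total myocardial area for each chamber and compare within hearts. Ventricles should largely drop out at the second time, with atria and outflow fading at the third. These timings rest on one dose level and few hearts, so I'll adjust them against our staging.

For direct labelling I'll request Foxa2-CreERT2 and induce at E6 plus 21 hours. That spares atria, but she should expect only about a tenth of the ventricle labelled, some blank hearts, and label in outflow tract, endoderm and axial mesoderm. Low coverage may just mean inefficient recombination.

I'll score at E12.5, because a heart tube can't demonstrate atrial exclusion.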